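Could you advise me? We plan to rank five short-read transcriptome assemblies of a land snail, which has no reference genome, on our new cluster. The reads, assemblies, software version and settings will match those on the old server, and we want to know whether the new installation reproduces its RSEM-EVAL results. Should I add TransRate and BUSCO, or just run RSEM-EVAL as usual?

Ranking by a lone criterion often gives false confidence, because its built-in preferences go untested. The trouble begins when the ranking is read as overall quality. RSEM-EVAL tends to favor complete assemblies even when they are duplicated or misassembled, and TransRate can put them in nearly the opposite order. Experience varies among labs, so anyone selecting an assembly should check both, plus full-length recovery and redundancy.

You, however, are asking whether one program gives the same answer on two machines. Its preferences belong on both sides of that comparison, and no assembly is being declared good. Other programs' scores cannot tell you whether this one is installed correctly.

Just run RSEM-EVAL. Give it the same files and settings, and compare the five scores and their order with the old output, allowing for small numerical differences.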